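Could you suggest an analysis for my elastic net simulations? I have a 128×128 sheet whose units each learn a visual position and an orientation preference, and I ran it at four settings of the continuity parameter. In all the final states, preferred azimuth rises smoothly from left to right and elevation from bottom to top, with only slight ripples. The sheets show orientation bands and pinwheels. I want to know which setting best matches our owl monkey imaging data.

You can work straight from the sheets. The thing I look for first is whether distant parts of a model revisit the same visual location. That happens in topographic ICA, whose grid domains can dissolve when units are drawn at their receptive-field centers. Your azimuth and elevation gradients run smoothly from edge to edge at every setting, so your bands already have counterparts in visual space. A separate clustering test there is unnecessary.

Start by making a cyclic orientation map for each sheet. Find its dominant repeat distance with a Fourier transform, then count the singularities around which all orientations appear once. Multiply the count per unit area by the square of the repeat distance, and express distances between neighboring pinwheels as fractions of that repeat. This keeps a simple change of scale from looking like a better match.

Do the same for the owl monkey images, using comparable filtering. Rerun each setting from several random seeds, and prefer one only if its advantage exceeds the variation among seeds and among animals.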